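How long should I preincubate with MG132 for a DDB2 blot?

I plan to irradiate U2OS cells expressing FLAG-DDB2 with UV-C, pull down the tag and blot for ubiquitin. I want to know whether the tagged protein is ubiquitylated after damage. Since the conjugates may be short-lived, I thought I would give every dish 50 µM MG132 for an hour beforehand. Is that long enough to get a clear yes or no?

Best answer: A faint smear from that protocol could convince you that your construct isn't modified when it really is. An hour in 50 µM MG132 strongly suppresses UV-induced DDB2 ubiquitylation in cultured human cells, probably because free ubiquitin runs low before you irradiate.

Start without the drug, and don't substitute the p97 inhibitor NMS-873, which has the same effect. Give 30 J/m² UV-C, wait 15 minutes and lyse under denaturing conditions in 1% SDS. Dilute the SDS, digest with 0.25 U/µL Benzonase and immunoprecipitate. Probe for both ubiquitin and FLAG.

Labs get differing results with these inhibitors, so test MG132 in your U2OS line before making it part of the protocol. You need four dishes: vehicle alone, vehicle with UV, MG132 alone and MG132 with UV. Divide each ubiquitin smear by its recovered FLAG signal, then divide those ratios by the ratio for vehicle alone.

If the increase after UV is at least as large with MG132, you can use it under those conditions. If the increase shrinks, get your yes or no from the drug-free dishes.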